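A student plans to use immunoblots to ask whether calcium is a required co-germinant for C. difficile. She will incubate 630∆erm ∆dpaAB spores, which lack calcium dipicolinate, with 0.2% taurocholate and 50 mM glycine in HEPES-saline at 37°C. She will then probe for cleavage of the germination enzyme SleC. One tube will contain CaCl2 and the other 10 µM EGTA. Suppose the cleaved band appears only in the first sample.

Question 1. Would this establish that calcium is a required co-germinant?

It would not. In this background and buffer, spores germinate with taurocholate and glycine without added calcium, even without their store, while EGTA inhibits from about 2–10 µM. Stripping out trace calcium disrupts everything that depends on it, so an absent band cannot single out a missing signal.

Question 2. Which samples should she prepare instead?

The essential tube holds her store-free spores and both germinants in ordinary buffer, marked "no added calcium." Nongerminating ∆cspC spores provide a negative lane. For a separate depletion blot, she should titrate EGTA to the lowest dose that largely blocks germination. She then loads four treatments: no addition, that EGTA dose, equimolar CaCl2, and the two combined.

Question 3. What can she say if SleC is cleaved in ordinary buffer?

Background calcium remains in that tube and might contribute a signal. She should therefore write that the response requires neither added calcium nor the calcium dipicolinate store.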